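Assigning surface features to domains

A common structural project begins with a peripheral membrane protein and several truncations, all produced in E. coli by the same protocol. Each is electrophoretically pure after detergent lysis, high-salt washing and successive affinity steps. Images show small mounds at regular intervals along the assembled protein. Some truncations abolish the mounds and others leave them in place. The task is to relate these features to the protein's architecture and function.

Anything bound to a repeating site inherits that site's spacing and is lost when the site is removed. Periodicity and deletion therefore cannot distinguish a domain from its cargo. For membrane-binding proteins, the cargo may be host lipid, which resists salt washing and goes unnoticed on protein gels. Septins can apparently retain it through extensive purification, although that interpretation rests on imaging and deletions alone.

The following procedure should be validated for each protein. Direct analysis of every construct matters most, since identical purification does not ensure identical lipid content.

1. Examine samples without added lipid. Note features that merge or spread into patches 4–5 nm thick. Allowing for tip broadening, compare their volumes with the domain's expected 1.2 nm³ per kDa.

2. Extract every batch, alongside a buffer blank, with chloroform and methanol. Look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin by thin-layer chromatography or mass spectrometry. Include detergent in the search, because it can also cluster.

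3. Determine phosphorus in the washed organic phase, as total phosphate includes bound nucleotide. Establish recovery with a lipid spike and the detection limit with standards. Express the result as r, the moles of phospholipid per mole of complex.

4. Where lipid is found, wash the immobilized protein with a dialyzable detergent such as CHAPS before cleaving the tag. Remove the detergent, remeasure r and verify that the complex is intact.

5. Repeat the imaging. Loss of the mounds, followed by their return when lipid is supplied, strongly supports a lipid assignment.

6. Before comparing membrane binding, obtain low, similar r values, preferably below the number of binding sites. The effect of retained lipid on affinity is unknown, so measure binding with and without stripping.

Until chemically confirmed, fusing features that depend on a domain should be called putative co-purified lipid clusters. Features of fixed, domain-sized volume in samples that pass sensitive lipid assays are probably protein.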